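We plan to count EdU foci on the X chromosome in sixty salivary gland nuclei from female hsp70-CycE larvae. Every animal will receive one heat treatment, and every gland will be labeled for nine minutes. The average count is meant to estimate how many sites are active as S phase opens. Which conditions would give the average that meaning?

The standard 37 °C shock delays and scatters entry, probably because transcription restarts unevenly, so the average would mix stages. Each count reflects time since entry, and the range of those times matches the range of entry times. Only tighter entry can help.

Therefore, heat for 30 minutes at 35 °C, using nearly pupating larvae to minimize natural S phases. Entry then runs from about 70 to 90 minutes afterward, so dissecting within that interval gives induced nuclei at most about 20 minutes in. Verify this approximate window by sampling your own stock.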